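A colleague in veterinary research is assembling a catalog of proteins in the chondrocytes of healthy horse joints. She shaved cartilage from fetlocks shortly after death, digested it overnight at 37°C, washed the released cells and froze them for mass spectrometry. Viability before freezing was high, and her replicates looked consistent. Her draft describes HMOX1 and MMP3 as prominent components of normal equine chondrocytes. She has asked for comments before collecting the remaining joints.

The draft describes cells that had all night to react to isolation. That reaction can shift several percent of measured proteins, mostly upward, and HMOX1 can rise about a hundredfold. Consistent replicates offer no protection, since every sample received the same treatment. A brief digest with a translation inhibitor would still let signaling proceed and short-lived proteins decay.

She does not need live cells, so she should fix the cartilage before any enzyme touches it.

1. Fix about 1.5 g of fresh fragments in 0.1% paraformaldehyde for 2 hours at 4°C, then wash in PBS. This still permits cell release, whereas 4% may obstruct digestion and extraction.
2. Prepare the enzymes in high-glucose DMEM with 10% fetal bovine serum, 200 U/mL penicillin-streptomycin and 40 U/mL nystatin. At 37°C, use 0.1% pronase for 1 hour, followed by 0.1% type I collagenase overnight with agitation.
3. Filter through a 100 µm strainer and spin at roughly 300 × g for 5 minutes. Wash well in PBS, snap-freeze and keep at −80°C.
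4. Lyse in 5% SDS and 50 mM triethylammonium bicarbonate with protease inhibitors and nuclease. Reduce, alkylate, acidify and digest on S-Trap columns with trypsin, 1:10 by weight, for 2 hours at 47°C.
5. Use data-independent acquisition, which can reach about 7,000 proteins, though she must confirm that depth in horses.

She should first halve cartilage from several animals, fixing one portion before digestion and one after, so both meet fixative. Paired tests on log2 intensities should require a 1.5-fold change and Benjamini-Hochberg adjusted P below 0.05. Portions fixed first should keep BNIP3 and CDKN1C and contain far less HMOX1, NOS2 and MMP3. Failure suggests late fixation or poor penetration, calling for prompter handling and smaller fragments.

The catalog will remain an approximation, particularly for surface proteins exposed to proteases.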